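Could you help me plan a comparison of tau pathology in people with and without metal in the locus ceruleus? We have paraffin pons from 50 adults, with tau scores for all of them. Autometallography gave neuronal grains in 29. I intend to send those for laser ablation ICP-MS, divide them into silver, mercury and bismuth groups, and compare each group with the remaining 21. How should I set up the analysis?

Book ablation for all 50 first, because your comparison group probably contains metal. Staining needs reactive inorganic deposits, whereas ablation detects any chemical form. Ten or more of your 21 could map positive, chiefly for silver, which could blur a real tau difference. That is a loose forecast from limited material, largely from donors with multiple sclerosis.

1. Map silver-107, mercury-201 and bismuth-209 on adjacent sections, keeping to the side you stained and scored for tau.
2. Have someone unaware of both scores call the maps against blanks and nearby tissue. Verify questionable silver with silver-109.
3. Tabulate all four stain and map outcomes. Your own miss fraction is the ablation-only count divided by 21, with a binomial interval.
4. Use double negatives as the reference, labelled "metal undetected", and recalculate power for that smaller group. Keep stain-only donors as a separate category.
5. Model tau against each mapped element. Before describing any grains as silver, check that they disappear when an adjacent section is pretreated with potassium cyanide and stained, under your cyanide safety rules.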